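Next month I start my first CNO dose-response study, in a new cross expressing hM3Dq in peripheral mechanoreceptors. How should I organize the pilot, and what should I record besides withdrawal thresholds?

First check your driver. If it is Piezo2-Cre, doses that males tolerate can kill females of this cross, possibly through lung afferents. Breathing can become labored above roughly 0.01 mg/kg or with intrathecal dosing, and no safe, effective dose is established. For those females, use locally injected Cre-dependent hM3Dq AAV in mice lacking the hM3Dq allele.

Otherwise, I'd run a blinded crossover in about eight expressing mice and eight Cre-negative littermates, split by sex. Give vehicle and 0.1, 0.3, 1 and 3 mg/kg CNO intraperitoneally at 10 mL/kg, in balanced order, at least three days apart. The littermates need every dose, because CNO converts to clozapine and can have effects of its own.

Before that, try two or three expressing mice of each sex with ascending doses, starting at 0.01 mg/kg or below, and watch them continuously. Neither males nor Cre-negative littermates can establish a safe dose for expressing females. A genetic cross expresses the receptor wherever Cre has ever been active, potentially including proprioceptors, vagal afferents and non-neuronal cells, so it can be surprisingly sensitive. Shift the range down if they react strongly, and agree on stopping criteria for labored breathing, loss of righting or persistent distress. Confirm expression in their ganglia, and check cord, brain and skin too.

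Habituate the main group for two or three days and collect two baselines. Keep the tester and time of day constant, and measure before injection and at about 30, 60, 120 and 240 minutes, then at 24 hours. Make CNO fresh, with identical vehicle at every dose. The water-soluble dihydrochloride avoids DMSO, but correct for its weight.

Besides thresholds, record brush responses and one thermal test at the expected peak. Film ten undisturbed minutes for licking, scratching, shaking, guarding and locomotion. Include a beam walk or rotarod, since a clumsy or sedated mouse can look analgesic, and note temperature, breathing, weight and fecal output. Log drug lot and actual injection times, and watch for baseline drift between sessions, which suggests sensitization or carryover.

Take forward the lowest dose that gives a clear effect with normal movement and breathing and unaffected controls, and use the variance to size the main study. If there is carryover, switch to separate dose groups. If controls respond, try deschloroclozapine, repeating the ascending check before using 0.01 to 0.1 mg/kg. If nothing happens, check receptor function by calcium imaging of dissociated ganglia before raising the dose.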